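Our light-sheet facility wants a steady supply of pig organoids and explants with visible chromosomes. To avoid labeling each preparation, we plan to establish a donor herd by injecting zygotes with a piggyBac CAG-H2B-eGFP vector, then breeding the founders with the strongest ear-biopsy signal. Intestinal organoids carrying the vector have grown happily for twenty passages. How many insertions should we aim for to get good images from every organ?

Aim for one targeted copy under an endogenous promoter. Thriving organoids cannot tell you whether the donors will stay well. Strong CAG expression of H2B-eGFP in pigs can be followed by axonal degeneration, shaking and loss of coordination at three to five months, before normal breeding age. Protein overload is the best guess at the cause, and nobody knows a safe ceiling.

A heterozygous beta-actin knock-in provides about half as much light, enough for live chromosome imaging, in animals that stay healthy and reproduce. To make it, transfect fetal fibroblasts with Cas9, a guide against the ACTB 3′ untranslated region, and a circular template. The template should hold an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP between arms of approximately 1 kb, without a promoter, selection marker, additional polyadenylation signal or intact guide target. Actin's coding region, stop codon and polyadenylation signal must survive.

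Sort positives after four days, derive clonal colonies, and confirm both junctions plus a normal allele using external primers. Use uniformly labeled colonies for nuclear transfer, ignoring brightness rank. Breed to wild types, since homozygotes remain unassessed, and observe locomotion in parents and young well beyond five months before enlarging the herd.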